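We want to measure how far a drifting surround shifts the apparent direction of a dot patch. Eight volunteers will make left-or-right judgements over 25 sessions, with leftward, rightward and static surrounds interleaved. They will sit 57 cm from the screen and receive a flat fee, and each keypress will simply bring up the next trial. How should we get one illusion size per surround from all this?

You'll be collecting a biased judgement thousands of times from observers who can learn. If some answers turn out better than others, such observers gradually favour those answers, whatever they see. Monkeys rewarded for true direction do this: the illusion puts their errors mostly on one side, they lean the other way, and its measured size falls. For them, the reward boundary has to follow a running estimate of the perceptual bias.

That learning needs an outcome that depends on the answer, though. Your volunteers get the same pay and no verdict whichever key they press, so you have no reward boundary to place.

Use the ordinary analysis. For each person, fit a cumulative normal with a lapse rate to each surround's choices, and find the direction called "right" half the time. Subtract the static value from each moving-surround value, and report those differences with confidence intervals.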